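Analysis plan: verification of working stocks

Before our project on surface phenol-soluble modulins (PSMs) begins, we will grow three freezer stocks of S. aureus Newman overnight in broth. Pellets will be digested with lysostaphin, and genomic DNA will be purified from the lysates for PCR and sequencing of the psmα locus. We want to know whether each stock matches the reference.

Lysostaphin digestion will be used as planned. Recovery is a concern when the PSM peptides themselves are quantified, since overnight Newman cells digested and extracted with 2% CHAPS yield less than intact cells that are washed. Here the analyte is DNA. Neither of the proposed causes, peptide adsorption or peptide degradation, would alter its sequence, and the wall must be opened to release it.

We will therefore lyse the pellets, purify the DNA, amplify and sequence the locus, and accept each stock whose reads match the Newman reference.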